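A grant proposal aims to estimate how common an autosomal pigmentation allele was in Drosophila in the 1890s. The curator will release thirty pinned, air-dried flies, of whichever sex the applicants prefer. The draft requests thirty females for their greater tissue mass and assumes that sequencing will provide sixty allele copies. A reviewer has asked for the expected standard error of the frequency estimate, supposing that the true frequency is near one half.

Precision depends on how many alleles can be called, so begin with their survival.

1. Usable DNA equals starting DNA times the fraction preserved. Females start with under twice as much, but may decay longer while drying, which can more than cancel that advantage. A 1 mg male can retain enough for a good genome.
2. For F females and M males, expect W = fF + mM weak genomes, meaning below 10× depth or 80% breadth. Provisionally set f between 1/3 and 1/2, and m at 1/10.
3. A genome still weak after topping up contributes only its most frequent base. If all W stay weak, the allele count is n = 2(F + M) − W, or less where the site is uncovered.
4. The standard error is √[p(1 − p)/n]. At p = 0.5, thirty females give n = 45 to 50 and an error of 0.071 to 0.075. Thirty males give n = 57 and 0.066.

The applicants should request males. Because the sex effect rests on sparse evidence and varies among labs, they should first pilot both sexes from one collection and update f and m.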